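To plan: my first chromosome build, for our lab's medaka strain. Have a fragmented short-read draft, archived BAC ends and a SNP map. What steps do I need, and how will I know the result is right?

I'd make new contigs from long reads, anchor them with your SNP map and keep the BAC ends for validation. Scaffolding a fragmented draft with BAC ends takes more labour and leaves many gaps and ordering errors.

1. Extract high molecular weight DNA from one fish, avoiding the gut and aiming for fragments above 40 kb. An XX female simplifies assembly, but choose a male if you need the Y region containing dmy. Flash-freeze spare tissue.
2. Run GenomeScope on your existing reads to estimate heterozygosity and size. Expect roughly 700 to 800 Mb.
3. Order 30 to 40× PacBio HiFi, about 25 to 30 Gb, and assemble with hifiasm. Look for a contig N50 of several megabases, remove contaminants and purge duplicate haplotypes only if present.
4. Align the SNP flanking sequences, keeping unique hits. Inspect any contig carrying runs of markers from two linkage groups, and break it where read support fails.
5. Order and orient with ALLMAPS. Orientation needs at least two markers separated by recombination, so if the map is sparse, scaffold first with about 50× Hi-C and YaHS.
6. Once the checks below pass, mask repeats and transfer the reference annotation with Liftoff.

A good build has 24 chromosomes holding over 90 to 95% of the sequence, BUSCO completeness above 95% and Merqury QV around 40 or better. Genetic position should rise steadily along each chromosome, with plateaus where recombination is low. Because the map guided the build, the independent test is that uniquely mapped BAC pairs face inward at the expected spacing. Investigate clusters that don't, allowing for strain differences if the library came from other fish. Also make a dot plot against Hd-rR, treating breaks at contig joins as suspect.

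If long reads are unaffordable, order your draft against the closest medaka reference with RagTag and check it with the map and BAC ends. That serves for gene mapping, but will miss many rearrangements specific to your strain. Make any BAC joins only after that ordering, because inserts several times longer than your scaffolds skip neighbours and can build interleaved chains padded with Ns. A total length well above the expected genome size is the warning sign.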